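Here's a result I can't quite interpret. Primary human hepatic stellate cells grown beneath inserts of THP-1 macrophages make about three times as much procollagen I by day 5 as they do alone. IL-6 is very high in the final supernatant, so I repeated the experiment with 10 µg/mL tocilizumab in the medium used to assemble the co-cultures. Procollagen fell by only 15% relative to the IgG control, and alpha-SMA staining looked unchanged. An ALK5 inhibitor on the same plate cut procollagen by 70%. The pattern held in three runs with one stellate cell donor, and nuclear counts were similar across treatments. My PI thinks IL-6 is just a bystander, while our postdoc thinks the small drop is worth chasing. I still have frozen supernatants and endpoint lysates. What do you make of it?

I lean toward your PI's view, provided tocilizumab actually blocked signaling. The response looks mainly TGF-β driven, although ALK5 inhibition also lowers basal collagen production.

Blot your stellate lysates for phospho-STAT3 (Y705) and total STAT3. If tocilizumab returned phosphorylation to monoculture levels, IL-6 probably contributes little and I wouldn't chase it. If it stayed high, either blockade was incomplete, particularly if you fed without fresh antibody, or another cytokine such as oncostatin M or IL-11 is responsible. You can assay your supernatants for both.

In that case, repeat with a second donor, pretreating for an hour and replenishing tocilizumab at every feed. Add anti-gp130 or 1 µM tofacitinib to test the wider cytokine family, starting at assembly in some wells and only at 24 hours in others. JAK signaling may matter later than TGF-β, so dosing only at setup could miss it, though this is uncertain in stellate cells. Also treat monocultures with the ALK5 inhibitor to separate basal from macrophage-driven collagen.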